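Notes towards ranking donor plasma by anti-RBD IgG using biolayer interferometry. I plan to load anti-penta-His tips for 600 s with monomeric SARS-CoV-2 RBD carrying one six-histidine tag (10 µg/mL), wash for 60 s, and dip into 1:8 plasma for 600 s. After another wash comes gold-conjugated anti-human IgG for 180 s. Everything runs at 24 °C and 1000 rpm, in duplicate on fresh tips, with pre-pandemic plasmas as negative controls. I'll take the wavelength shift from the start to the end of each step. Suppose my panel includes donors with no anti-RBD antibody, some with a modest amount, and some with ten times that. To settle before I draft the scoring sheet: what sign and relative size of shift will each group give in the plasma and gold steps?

Each shift I record is mass gained minus mass lost, and my RBD hangs on by a single tag. At a rough off-rate of 0.0001 to 0.001 per second, I would lose 6 to 45% during the plasma step. From a load of perhaps 0.7 nm, that is about 0.04 to 0.3 nm, and a 60 s wash won't exhaust it.

How does the gain compare? If a modest donor has roughly 2 µg/mL of specific IgG, dilution leaves under 2 nM. That occupies at most about a tenth of the RBD in 600 s, giving perhaps 0.1 to 0.2 nm after allowing for transport and accessibility. Loss and gain are therefore comparable. Tenfold more antibody should clearly win, helped by bivalent binding that holds RBD in place, although it starts to saturate. Nonspecific plasma adsorption adds a donor-dependent offset.

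The gold step is shorter, follows much of the dissociation, and amplifies bound IgG, so drift matters much less. Large particles can invert the optical response, so I'm assuming a small conjugate and will confirm its sign with a known positive.

In plasma, I expect antibody-free donors to shift negative, modest donors to sit near zero or even below it, and high donors to shift clearly positive. With gold, I expect near zero, clearly positive and largest, respectively, probably with less than tenfold between the positive groups. My sheet must allow negative values and rank on the gold shift relative to pre-pandemic controls. For a dependable plasma readout, I would use biotinylated RBD on streptavidin tips.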